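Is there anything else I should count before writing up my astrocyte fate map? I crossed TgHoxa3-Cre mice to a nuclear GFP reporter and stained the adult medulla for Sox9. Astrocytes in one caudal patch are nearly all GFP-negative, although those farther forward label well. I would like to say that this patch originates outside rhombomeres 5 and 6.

You need another cross first. TgHoxa3-Cre reaches r5 and rostral r6 only, so astrocytes from caudal r6 would stay dark however well the rostral ones label. Cross MafB-Cre, which spans all of r6, to the same reporter. Evidence on the exact edges is sparse, so confirm coverage in embryos, locating the r5/r6 border with Egr2-Cre. Then calculate the GFP-positive share of Sox9 cells in each mouse's patch. A negative result now supports your claim. Labeling unique to MafB-Cre suggests caudal r6, provided you exclude late Cre expression.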